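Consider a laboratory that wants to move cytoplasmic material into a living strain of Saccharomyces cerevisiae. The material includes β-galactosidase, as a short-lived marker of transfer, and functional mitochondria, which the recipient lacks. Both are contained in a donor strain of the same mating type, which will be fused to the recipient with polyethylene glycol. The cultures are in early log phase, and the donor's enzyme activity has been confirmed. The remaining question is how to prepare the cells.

The customary preparation is enzymatic removal of the wall, which takes time and leaves cells osmotically fragile. That cost brings no demonstrated benefit when purified protein is delivered with the peptide Xfect, since even β-galactosidase then enters intact yeast about as well as spheroplasts. In such work, buffer and growth phase deserve the effort.

Here, however, transfer occurs by cell fusion. Two plasma membranes must touch, and the walls hold them apart. Conventional spheroplasting is therefore correct.

Wash both strains into buffered 1.2 M sorbitol and digest with Zymolyase at 30°C. Follow digestion by diluting samples into water, where spheroplasts burst and turbidity falls. Once most cells are converted, wash them gently in sorbitol and mix the strains in equal numbers. Add polyethylene glycol with calcium chloride to induce fusion, then return the cells to osmotically supported medium. Embed them in regeneration agar that selects for respiration and the recipient's nuclear marker. Plate each parent separately as well, to confirm that neither grows under that selection.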